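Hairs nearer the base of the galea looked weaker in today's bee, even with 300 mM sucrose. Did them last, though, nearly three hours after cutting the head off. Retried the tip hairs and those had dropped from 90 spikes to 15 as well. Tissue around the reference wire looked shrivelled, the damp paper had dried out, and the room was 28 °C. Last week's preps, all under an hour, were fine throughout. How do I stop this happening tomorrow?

Your prep most likely dried out. The tip hairs falling from 90 spikes to 15 shows that the whole preparation ran down, so today's data can't tell you whether the basal hairs are weaker. Drying at the reference contact may have contributed, and an isolated head also deteriorates with time, especially at 28 °C.

For tomorrow, I'd do the following:

- Finish within an hour of decapitation, as you did last week. Get solutions and electrodes ready first, and use more bees with fewer hairs each if necessary.
- Keep the head humid. Run a wick from the paper to a small water reservoir and add a loose Parafilm cover, keeping the galea exposed and dry.
- Seal the cut neck and wire entry with petroleum jelly or low-melting wax, once the reference is seated in moist tissue with a little saline.
- Aim for 22 to 24 °C, or last week's temperature if you know it, and turn the lamp down between recordings.
- Alternate basal and tip hairs, starting at the base in half the bees, so position isn't confounded with time.
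- Retest one tip hair with 300 mM sucrose every 15 minutes. Set a stopping rule beforehand, such as a drop below 80% of its first response.

If responses fade again, add a little saline at the reference and reseat the wire. Quick recovery points to the contact, particularly if the trace had become noisy or drifted. If that keeps happening, rechloride the wire or use a saline-filled glass reference. If the baseline is clean but firing stays low after five minutes' rest and a fresh stimulus pipette, start a new head. For sessions that must run for hours, switch to an intact, restrained bee, which generally lasts longer.

Flag today's late recordings as run-down and leave them out of the position comparison.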